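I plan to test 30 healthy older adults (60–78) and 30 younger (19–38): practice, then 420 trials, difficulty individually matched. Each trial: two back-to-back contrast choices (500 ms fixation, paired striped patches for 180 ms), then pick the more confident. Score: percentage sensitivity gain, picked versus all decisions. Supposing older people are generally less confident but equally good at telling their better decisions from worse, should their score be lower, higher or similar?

Start with what the score responds to. Participants never say how confident they are, only which of two decisions they trust more. Lowering confidence in both decisions leaves their ranking unchanged, so general diffidence cancels. The gain arises because picked decisions tend to rest on stronger evidence, giving a steeper psychometric function. Matching difficulty and expressing the gain as a percentage also largely removes differences in baseline contrast sensitivity.

One concern is memory. The first decision must be held while the second is made, and if its confidence fades faster in older people, their picks would be noisier despite equally good initial insight. To lower the score appreciably, forgetting would have to reverse a fair share of the comparisons in which one decision was clearly better, since reversing near ties costs little. Here people retain a single impression for a few seconds, across one simple judgement, after practice. That is a light load for healthy adults aged 60 to 78, so I would expect a small effect at most. You can check it in your data by asking whether the first decision's difficulty influences picks less than the second's, particularly in the older group.

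Another concern is that 180 ms displays might produce more lapses in older participants. Someone who knows they missed a display can reject that decision, which could inflate the gain. However, this would need frequent misses, and with a fixation cue, practice and individually matched difficulty they should be uncommon. Accuracy at the easiest levels will show whether they are.

On your supposition, the scores should be similar, with both groups showing a positive gain. Being less confident overall does not lower this measure, and a substantially lower score in the older group would point to poorer discrimination between their better and worse decisions.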